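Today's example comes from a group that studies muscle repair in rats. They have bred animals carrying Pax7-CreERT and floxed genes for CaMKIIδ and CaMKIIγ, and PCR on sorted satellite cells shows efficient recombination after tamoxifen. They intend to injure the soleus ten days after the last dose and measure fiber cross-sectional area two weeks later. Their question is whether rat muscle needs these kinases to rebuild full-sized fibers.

Ask yourselves what those cells contain on the day of injury. The genes are gone, but in mice CaMKII protein can survive in quiescent satellite cells for at least three months. If rats are similar, repair will begin with kinase available and may look normal. Waiting longer is no dependable cure.

So make the cells divide. Treat every genotype alike, including Cre-only controls. Finish tamoxifen, injure the soleus, and allow about eight weeks for full regeneration. This should dilute the old protein and rebuild fibers with knockout nuclei.

Next, isolate myoblasts from the repaired muscle of a separate cohort and blot for CaMKII against controls. Record fiber size and Pax7-positive cell numbers too, so that you recognize any leftover deficit. Once the protein is gone, reinjure the same soleus in the remaining rats. Fiber area fourteen days later is your primary outcome.

The persistence evidence is preliminary and the timing comes from mice, so pilot both. And because the fibers now carry the deletion too, you cannot blame a defect on stem cells alone.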